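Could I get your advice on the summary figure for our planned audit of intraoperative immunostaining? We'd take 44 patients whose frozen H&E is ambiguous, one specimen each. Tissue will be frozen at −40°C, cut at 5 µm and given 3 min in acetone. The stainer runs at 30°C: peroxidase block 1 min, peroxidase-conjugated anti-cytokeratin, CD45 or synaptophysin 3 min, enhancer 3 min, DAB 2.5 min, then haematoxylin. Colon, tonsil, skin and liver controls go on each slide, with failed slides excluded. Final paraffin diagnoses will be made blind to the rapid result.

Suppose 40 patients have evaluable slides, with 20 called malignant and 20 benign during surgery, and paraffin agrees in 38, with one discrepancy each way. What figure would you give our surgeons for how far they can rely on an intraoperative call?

I'd give them 95% agreement with paraffin when the slide is evaluable: 38 of 40, with a 95% confidence interval of roughly 83–99%. Alongside that, I'd say that 4 of 44 patients, about 9%, had no evaluable result.

Thinking about what a surgeon hears in theatre, a malignant call was right 19 times out of 20, and so was a benign call. Each is therefore 95%, with a wider interval of roughly 75–99%, and applies to ambiguous cases like yours.

Could the brief fixation and three-minute antibody step give weak or nonspecific staining that makes this figure misleading? The on-slide controls screen out gross failures, and any subtler staining problem that caused a wrong call is already counted among your two discrepancies. Since paraffin is read blind, you're measuring the rapid procedure as it actually performs, so I see no reason to discount the result.

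For the figure's caption, I'd write: "When we could make a call, about 19 in 20 were confirmed on paraffin."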